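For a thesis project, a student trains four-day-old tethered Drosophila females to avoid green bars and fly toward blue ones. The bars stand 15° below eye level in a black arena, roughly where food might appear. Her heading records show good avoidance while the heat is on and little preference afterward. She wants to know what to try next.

Such records can arise because escaping heat requires no memory, whereas remembering patterns on black depends on their retinal elevation.

**1. Does avoidance validate her display?**

It does not. Flies can avoid heat and discriminate low bars while remembering almost nothing.

**2. What should she change?**

She should center the bars 20° above eye level and level each head, because upward pitch lowers frontal images.

**3. How should she check the change?**

The optimum may vary between rigs, so she should measure heat-off preference in fresh flies as (safe time − punished time)/total time.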